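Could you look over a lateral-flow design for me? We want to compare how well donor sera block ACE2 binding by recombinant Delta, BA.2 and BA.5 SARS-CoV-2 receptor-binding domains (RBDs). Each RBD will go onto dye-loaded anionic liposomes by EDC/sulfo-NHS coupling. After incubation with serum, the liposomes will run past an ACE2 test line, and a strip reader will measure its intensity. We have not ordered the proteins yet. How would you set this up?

Order all three with the same C-terminal Avi-tag and attach them through biotin. Direct coupling to anionic liposomes can abolish the ACE2 signal of functional BA.5 RBD even while BA.2, with identical lysines, keeps binding. Your test line could be empty before any serum is added.

1. Incubate 30 nmol of each RBD, at 100 µM in PBS, with 7.5 µg BirA, 150 µM biotin, 10 mM ATP and 10 mM magnesium acetate for two hours at 30 °C.
2. Exchange the buffer three times to clear free biotin.
3. Verify labeling by SDS-PAGE shift, adding threefold excess neutravidin once the heated sample has cooled.
4. Split one batch of streptavidin liposomes and load the variants equally.
5. Titrate around 100 ng/mL RBD at 1 µM total lipid to find the optimum on your strips. For serum inhibition, try 25 ng/mL, which gives up signal for sensitivity.
6. Run blocked strips without ACE2 for each variant. Block with skim milk, since BA.2 sticks to BSA.

If a variant gives no line without serum, test it uncoupled in an ACE2 ELISA beside a working one. Once all three give lines, express each serum reading relative to that variant's serum-free strip.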